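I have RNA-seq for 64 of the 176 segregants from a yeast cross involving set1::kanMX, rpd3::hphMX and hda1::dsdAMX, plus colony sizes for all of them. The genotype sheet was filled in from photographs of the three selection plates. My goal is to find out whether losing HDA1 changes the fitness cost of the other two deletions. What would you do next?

Start by plotting reads from each deleted region against the genotype sheet. A true deletion should give only background signal. Look hardest at HDA1, in both directions, because D-serine scoring can be considerably less dependable than antibiotic scoring. That warning rests on little evidence, and your reads will show how far it applies to you.

Correcting those 64 strains still leaves 112 unverified, so next run HDA1 colony PCR on the entire phenotyped collection. Mix an upstream primer with reverse primers in dsdAMX and HDA1 that give different lengths, and include parental and water controls. Repeat failures. Restreak anything with two bands and examine its ploidy. Check the antibiotic loci in roughly 30 strains covering every class, expanding to everyone wherever an error holds up.

This matters especially because your trait is fitness. If sick carriers barely grow on D-serine, they get filed as HDA1-positive, which can manufacture an interaction. Neither healthy control strains nor a plausible segregation ratio excludes that.

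Sort discrepancies by plate, direction and background, and retest single colonies. Preserve the original calls, but model only the resolved ones.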